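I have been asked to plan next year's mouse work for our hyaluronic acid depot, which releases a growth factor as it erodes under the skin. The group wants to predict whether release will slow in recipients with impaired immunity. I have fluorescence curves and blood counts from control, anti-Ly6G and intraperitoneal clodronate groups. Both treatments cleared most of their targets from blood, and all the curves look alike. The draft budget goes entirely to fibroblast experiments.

We should fund an oxidase loss-of-function test and an ablation-and-recovery experiment before committing to fibroblasts. A trickle of working neutrophils might erode the depot at full speed, whereas a recipient whose phagocytes cannot make oxidant might barely erode it. Our curves could therefore give a badly wrong release prediction.

I will start by dividing each implant's fluorescence by its early baseline, noting the time to 50% and any initial plateau.

Next I need explant counts, early and near the control half-life. I will include intracellular Ly6G staining because the depleting antibody can mask the surface marker. Depleted counts divided by control counts give the residual fraction, and even a few percent could be enough. Macrophages need their own count, since intraperitoneal clodronate can clear most blood monocytes while leaving implant macrophages nearly untouched.

Most of the money belongs in the next two steps. I will compare gp91phox-deficient mice with controls of the same sex and background. If the burst drives erosion, their depots should remain long after control depots vanish. Persistence in NSG mice would add only less specific support.

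Then I will irradiate normal mice, transplant stem cells, and collect depots while the signal is flat and as it starts falling. I should allow for a pause of a few weeks. Does erosion begin when neutrophils arrive? Alongside this I will run oxidized alginate, which hydrolyzes and should disappear equally fast in irradiated and healthy hosts.

For now I can write that depleting circulating neutrophils did not appreciably change erosion and that their role is unresolved. A functional block plus resumption on their return would support a key role. Neither intervention excludes macrophages, and specificity would take neutrophil-restricted deletion or rescue with normal neutrophils. The evidence behind this reasoning is narrow, so I will test our own formulation and measure growth factor release directly.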